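A chemist whose positively charged dye makes no hydrogen under light might dismiss it as a poor catalyst. Yet the dye works only as aggregates, and the concentrated ascorbate supplied as an electron donor can dissolve them, probably by displacing the counterions that hold them together.

Likewise, testing a finished mouthwash can understate the potency of its antiseptic, cetylpyridinium chloride. The preservative benzoate, which can outnumber it, probably ties it up in clusters. In both cases, an abundant helper weakens the molecule under test.

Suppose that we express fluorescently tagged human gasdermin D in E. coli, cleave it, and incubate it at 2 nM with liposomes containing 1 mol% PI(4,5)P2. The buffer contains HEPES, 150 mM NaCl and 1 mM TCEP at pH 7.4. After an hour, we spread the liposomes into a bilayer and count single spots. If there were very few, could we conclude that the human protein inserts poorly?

This mixture also has a helper in great excess, and at 500,000 molecules per protein, even a feeble side reaction can matter. TCEP occupies the position of ascorbate or benzoate, and membrane binding is the activity at risk. We could blame the protein for a shortage caused by its buffer.

With nanomolar mouse gasdermin D, 1 mM TCEP, DTT or 2-mercaptoethanol can suppress stable membrane association. The mechanism is unsettled and laboratories' results differ, so for the human protein this is a suspicion to test.

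Prepare the incubation without reductant, allowing for carryover from the protein and caspase stocks, and run a matched sample with 1 mM TCEP. Compare spots per area before interpreting brightness as oligomer size. If TCEP is responsible, omitting it should raise the count. Before deciding that the cysteines need protection, also test for S-acylation by hydroxylamine-dependent capture, because the mouse protein can emerge from E. coli with a fatty acid already attached.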